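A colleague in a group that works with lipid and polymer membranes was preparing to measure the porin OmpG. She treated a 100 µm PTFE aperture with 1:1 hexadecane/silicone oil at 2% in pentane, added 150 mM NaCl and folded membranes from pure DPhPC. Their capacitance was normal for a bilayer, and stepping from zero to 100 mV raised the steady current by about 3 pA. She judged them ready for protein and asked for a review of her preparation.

The membranes contain only DPhPC, and that settles the question of the silicone oil. The mixture becomes a concern when DPhPC is blended with polybutadiene-b-poly(ethylene oxide). On limited, qualitative evidence, those hybrids leak with hexadecane/silicone oil and seal with hexadecane alone. Had she been folding that blend, I would have asked for a clean chamber, a new film and 4% hexadecane in pentane. Pure DPhPC works with either pretreatment, so there is no reason to replace hers or to run a comparison of oils.

The ordinary acceptance check applies. Her leak conductance is the change in steady current divided by the voltage step, so 3 pA divided by 100 mV gives 0.03 nS. That is comfortably inside the usual guideline of 0.1 nS. The capacitance shows that the low current comes from a thin membrane, with no oil plug blocking the hole.

Her judgment is right. She should add OmpG, wait for an insertion and measure the current step from that membrane's own baseline, as she planned.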